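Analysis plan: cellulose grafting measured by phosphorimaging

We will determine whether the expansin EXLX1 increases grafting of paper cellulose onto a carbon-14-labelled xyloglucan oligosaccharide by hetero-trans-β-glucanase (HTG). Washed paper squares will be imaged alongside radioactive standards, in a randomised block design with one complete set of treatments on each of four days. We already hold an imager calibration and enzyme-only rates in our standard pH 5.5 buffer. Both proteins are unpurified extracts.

A quick comparison in the standard buffer could report no enhancement from an expansin that works. HTG's optimum of 5.5 is where stimulation can vanish, whereas it tends to be strongest near 4.5 and moderate at 6–6.8. The primary analysis will therefore estimate enhancement separately at each pH.

**Design.** Every block will cross pH 4.5, 5.5, 6.0 and 6.8 with expansin or matched buffer, on both untreated and 6 M NaOH-pretreated paper. We will verify pH in scaled-up mock mixtures containing the protein storage buffers.

**Pilot.** A time course extending to 24 hours at 22°C will set an enzyme dose and duration giving linear incorporation at every pH.

**Reactions.** Each 20 mg square will receive 20 µL containing 0.4 µg expansin or matched buffer, then 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).

**Readout.** After stopping with formic acid, we will wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and face protection. Squares will be rinsed overnight in running water, dried and imaged.

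**Estimates.** We will subtract inactivated-enzyme blanks and, for each paper, model rate against day, pH, expansin and the pH-by-expansin interaction. At each pH, we will report rate(with)/rate(without) and rate(with) − rate(without), with confidence intervals. The difference guards against ratios inflated by low baselines.

**Specificity.** At a responsive pH, stimulation should increase across 0, 0.4 and 0.8 µg expansin and survive 16.7 mg/mL BSA, which argues against simple blocking of enzyme adsorption. It should disappear when soluble xyloglucan replaces cellulose in a solution assay. Expansin alone should yield no product.

**Scope.** The expected pattern has only limited in-vitro support, so all four pH values will be reported wherever the peak falls. Conclusions will not extend to other preparations or living walls.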